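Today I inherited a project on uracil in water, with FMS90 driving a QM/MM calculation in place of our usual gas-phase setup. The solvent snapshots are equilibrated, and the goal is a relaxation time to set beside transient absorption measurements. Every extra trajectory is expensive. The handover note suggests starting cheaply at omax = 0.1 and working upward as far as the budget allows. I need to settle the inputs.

Would working upward actually converge anything? Adding solvent leaves the spawning logic unchanged. I still need |S(parent, child)| > omax where the child is created, and |S(child, existing)| < omax once it has been carried back to the start of spawning mode. Every increase therefore relaxes one requirement while tightening the other. Near either 0.1 or 0.9, I could lose needed spawns and wrongly blame the sluggish relaxation on water. I will use 0.5, then repeat a subset at 0.4 and 0.6 with the same snapshots and momenta to see whether the populations move.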